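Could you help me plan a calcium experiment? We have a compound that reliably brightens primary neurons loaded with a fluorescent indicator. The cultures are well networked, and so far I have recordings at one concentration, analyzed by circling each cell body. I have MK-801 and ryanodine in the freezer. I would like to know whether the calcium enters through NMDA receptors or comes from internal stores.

The usual plan is to add each blocker and reread those circles, but that can miss influx entirely. A somatic rise can ignore MK-801 and vanish under store blockade while substantial calcium enters through NMDA receptors, probably on dendrites.

Run vehicle and several concentrations, since somata may reveal influx only at higher ones. Test each unblocked, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments. Ryanodine alone sometimes fails. Verify that MK-801 blocks a glutamate response.

Measure somata, neurites, and total cellular area separately, confirming that each responds to NMDA. Read background-subtracted (F − F₀)/F₀, where F₀ is baseline, near one and five minutes.

The dendritic explanation is an inference, so check influx directly. Apply ⁴⁵Ca with the compound for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Subtract the matching vehicle or blocker-only control from each condition. Evoked uptake that MK-801 prevents implicates NMDA receptors, perhaps indirectly, whatever your circles show.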